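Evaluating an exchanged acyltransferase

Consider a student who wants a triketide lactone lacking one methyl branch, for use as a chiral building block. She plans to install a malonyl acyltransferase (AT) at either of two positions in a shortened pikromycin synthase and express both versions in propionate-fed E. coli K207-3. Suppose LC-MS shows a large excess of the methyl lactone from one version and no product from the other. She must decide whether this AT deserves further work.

Neither result settles the question. A product ratio depends on the substrates a cell provides as well as on the enzyme, and in propionate-fed K207-3 the supply of malonyl-CoA restricts desmethyl production. A usable AT in this synthase can give a 20- to 30-fold excess of methyl product or, depending on its position, nothing detectable. The student should raise that supply and test both versions again.

1. Prepare the host. Integrate matC and matB from Rhizobium trifolii downstream of ompW, controlled by lacUV5. MatC brings malonate into the cell, and MatB converts it to malonyl-CoA. There is no need to block native synthesis by deleting bioH and withholding biotin, and the other modules rely on biotin-dependent propionyl-CoA carboxylase.

2. Grow the cells. For each construct, inoculate six flasks of EZ-rich medium at 1:100 from overnight cultures. Incubate at 37 °C to an OD600 of approximately 0.6.

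3. Induce and feed. Lower the temperature to 18 °C and add IPTG to 0.1 mM and propionate to 20 mM. Supplement half the flasks with 20 mM disodium malonate at neutral pH. Continue shaking for six days.

4. Quantify by LC-MS. Tabulate each lactone's titre and the molar ratio of desmethyl to methyl product, together with the host and feed.

5. Interpret the response. When desired titre and ratio both increase, adopt the supplement. When the only change is less methyl lactone, examine growth and methylmalonyl-CoA supply. When there is no response, assay malonyl-CoA by LC-MS or the RppA reporter. An increased level calls for work on the enzyme, and an unchanged level calls for tuning MatBC expression or malonate dose.

The ratio can reverse, moving more than a hundredfold, and desired titre can increase over tenfold to about 1 mg/L. Such a response does not prove strict specificity, but it answers the practical question. The student should retain an AT that responds this way and make her lactone with malonate in the feed.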